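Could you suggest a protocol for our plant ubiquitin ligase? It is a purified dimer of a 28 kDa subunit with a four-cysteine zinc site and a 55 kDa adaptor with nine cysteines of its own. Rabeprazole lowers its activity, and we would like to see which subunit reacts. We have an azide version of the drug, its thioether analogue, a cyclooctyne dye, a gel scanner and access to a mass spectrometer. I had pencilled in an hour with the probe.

Replace that hour with a few minutes, and have N-ethylmaleimide (NEM) present from the start. The probe attaches through a disulfide that your adaptor's thiols can attack, as can ligands freed when the modified site loses zinc. The real target can fade while its partner lights up, and no later quench will repair that. NEM caps these thiols, whereas cysteines holding zinc are largely shielded and still accept the probe.

1. Click the probe to your dye beforehand.
2. Thaw the ligase on ice. Bring it to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, with no reductant or chelator.
3. Combine 10 µL with 10 µL of freshly made 40 mM NEM in that buffer. Leave it for 10 minutes at room temperature.
4. Do not remove the NEM. Add 10 µL of 3 µM probe, giving 1 µM probe and about 13 mM NEM.
5. After 2.5 minutes, add non-reducing sample buffer, run the gel, scan it and stain for protein.

If you prefer unclicked azide, add it at 2 µM final together with the NEM, allow 10 minutes and go straight to copper-free click chemistry.

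Experience with this approach is narrow, so test 0, 1, 10 and 50 mM NEM and adopt the smallest dose giving crisp, selective labelling. High doses damage some zinc sites, so brightness does not measure occupancy. To check protection, measure intact masses after NEM alone. Each subunit's gain divided by 125 Da should approximate its number of non-coordinating cysteines. If the zinc ligands are readily alkylated too, or the target is a free cysteine, pretreatment is unsuitable.

For negative controls, use the thioether analogue, reduction after labelling, or 2.5 mM EDTA with 1% SDS. Neither NEM nor EDTA alone serves that purpose. Finally, confirm the site by mutating several ligands separately, since one may be dispensable.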